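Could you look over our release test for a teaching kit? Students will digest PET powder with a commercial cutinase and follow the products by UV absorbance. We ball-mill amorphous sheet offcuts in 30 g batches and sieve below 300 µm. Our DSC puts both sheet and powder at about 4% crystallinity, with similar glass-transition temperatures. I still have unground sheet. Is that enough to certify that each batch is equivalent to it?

You also need the height of the glass-transition step. Ball milling can shift PET from the mobile amorphous fraction (MAF), which cutinase attacks readily, into the more resistant rigid amorphous fraction (RAF). Your two measurements can miss this, whereas the step shrinks in proportion to MAF.

Pre-freeze the offcuts in liquid nitrogen and mill them cold. Dry powder and sheet at room temperature, then scan three 5–10 mg portions of each from 0 to 300 °C at 10 °C/min, with heat capacity calibrated.

On the first heating, extend the baselines below and above the transition to its midpoint, keeping clear of peaks. Their separation in W/g divided by 0.167 K/s is ΔCp. Divide that by 0.405 J/(g·K) for MAF, then take RAF = 1 − crystallinity − MAF.

Certify batches within three percentage points of the sheet for crystallinity and five for MAF and RAF. These tolerances are unvalidated, so digest cold-milled and deliberately uncooled powders of one sieve cut and see whether product release follows MAF.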